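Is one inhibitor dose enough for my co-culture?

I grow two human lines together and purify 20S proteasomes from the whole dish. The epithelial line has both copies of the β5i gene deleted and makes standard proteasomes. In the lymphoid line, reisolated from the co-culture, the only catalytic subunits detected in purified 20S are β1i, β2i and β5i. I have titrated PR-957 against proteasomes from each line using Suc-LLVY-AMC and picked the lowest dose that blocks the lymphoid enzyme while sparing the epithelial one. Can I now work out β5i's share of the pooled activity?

Best answer: A hasty result would understate β5i if the pool contained β1–β2–β5i proteasomes. Limited evidence from engineered cells indicates that these single intermediates need more PR-957 than immunoproteasomes do, so their leftover activity can pass for β5. With tissue such as kidney, you would therefore calibrate on that subtype.

Neither of your lines supplies it. The epithelial cells cannot make β5i, and the lymphoid proteasomes contain no β1 or β2. Extracting the cells together does not reshuffle assembled particles, so your chosen dose is appropriate.

Run the pool alongside each line's proteasomes, with inhibitor and with vehicle, keeping the enzyme concentration and pre-incubation the same as in your titration. For each preparation, calculate I = 1 − treated rate/vehicle rate. Then, assuming the activities add, use

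f = (I_pool − I_epithelial)/(I_lymphoid − I_epithelial).

Report f as the β5i share of chymotrypsin-like activity and assign the rest to standard proteasomes. You need no additional reference or higher dose. Just remember that f does not count particles or cells.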